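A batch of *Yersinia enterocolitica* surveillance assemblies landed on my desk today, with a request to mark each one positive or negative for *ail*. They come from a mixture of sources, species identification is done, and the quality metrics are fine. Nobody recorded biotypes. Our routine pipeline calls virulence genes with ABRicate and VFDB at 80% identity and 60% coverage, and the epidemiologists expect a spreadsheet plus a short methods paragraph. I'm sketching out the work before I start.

The negatives are what I'll have to defend. Our pipeline can leave *ail* out for every true carrier in this species, and the output would look healthy because other virulence genes would still be there. Good assembly metrics won't protect me.

First I'll look at where our installed *ail* reference came from. A copy from a different species could be too dissimilar to reach 80%. That's the presumed mechanism rather than a demonstrated one, and I can't assume all database versions behave alike.

So the second job is the essential one. I need a *Y. enterocolitica* genome already known to have *ail*, probably biotype 2/3, processed exactly like the batch. If the pipeline misses it, I discard the pipeline's negatives. Borrowing a *Y. pseudotuberculosis* genome would prove nothing, since its copy can be found even when ours is invisible.

Third, I'll annotate everything with Bakta and extract whatever resembles Ail. I could also query with a same-species gene, but annotation is the remedy known to work.

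Fourth, I mustn't trust the labels alone, or I may count OmpX. I'll align the candidates against *Y. enterocolitica* Ail, see where established carriers and non-carriers fall, and draw my thresholds to divide them.

Fifth, I'll ask whether the calls make biological sense alongside sequence types. Lineages of biotypes 2–5 should generally have *ail* and *ystA*, with the virulence plasmid unless it was lost during culture. Biotype 1A should generally have *ystB* and none of those three. Any *ail* negative with *ystA* or plasmid genes gets reopened.

Last comes the write-up. Anyone asking early will hear that carriage is undetermined pending validation. The final version will include the confirmed count, procedure, database version, cutoffs and how the controls performed. I won't turn the *ail* column into a biotype or safety verdict, because some 1A strains have the gene and their clinical importance is unresolved.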